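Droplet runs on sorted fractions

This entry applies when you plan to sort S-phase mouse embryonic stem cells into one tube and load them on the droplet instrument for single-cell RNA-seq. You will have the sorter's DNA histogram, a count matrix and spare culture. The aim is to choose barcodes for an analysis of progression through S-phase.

The natural first move is keeping Seurat's S calls. However, DNA-verified S-phase CBMS1 mouse stem cells scored alone are mostly called G1, with infrequent S and G2/M calls indicating early and late S.

1. Score a matching sort with per-cell DNA content recorded, because other lines and platforms may differ.
2. If mid-S cells often read G1, try DNA-based phase assignment first, since DNA reflects replication directly.
3. For ordering, you can derive markers against replicated fraction from paired DNA and RNA, which these droplets don't supply.
4. Retain good-quality barcodes whatever their label, because your gate measured DNA.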